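A biochemist whose antibody gives one clean band on a denaturing blot expects it to be equally specific on a native one. Yet a Sigma-1 receptor antibody can give an extra native band, of unknown origin, even in cells lacking the receptor. Including it makes drug effects look smaller.

Similarly, probes made of bacterial capsule sugars should stain only B cells with matching antibodies. They also stain others, probably by binding sugar receptors called Siglecs. The chemistry differs, but in each case a total is assigned to one source when it has several.

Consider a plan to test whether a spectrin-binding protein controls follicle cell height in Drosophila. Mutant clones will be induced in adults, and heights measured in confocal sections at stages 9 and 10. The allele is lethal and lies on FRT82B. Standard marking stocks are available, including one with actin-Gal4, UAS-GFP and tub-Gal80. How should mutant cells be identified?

The convenient MARCM stock would define the measured group by a single readout. Wherever such a readout has a second source, the average is pulled towards that source's value. Non-mutant green cells would correspond to the extra band or the extra B cells. If they made up a quarter of green cells, the height defect would appear about three quarters of its true size.

With actin-Gal4, such cells can occur from stage 6, probably through incomplete repression by Gal80, although the observation is unquantified. Unlike a band, they have no separate position by which to exclude them. Since this question cannot be answered before stage 6, mark clones by loss of ubiquitin-driven nuclear RFP.

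Marker loss needs its own control, because damaged cells can lose fluorescence and staining while looking healthy. Part the ovarioles gently with needles, and pipette only after fixation, with 1000 µl tips. Seek twin spots outside the naturally bright polar and stalk cells, reject patches with condensed DNA and diffuse nuclear signal, and inspect identically handled ovaries that cannot form clones.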